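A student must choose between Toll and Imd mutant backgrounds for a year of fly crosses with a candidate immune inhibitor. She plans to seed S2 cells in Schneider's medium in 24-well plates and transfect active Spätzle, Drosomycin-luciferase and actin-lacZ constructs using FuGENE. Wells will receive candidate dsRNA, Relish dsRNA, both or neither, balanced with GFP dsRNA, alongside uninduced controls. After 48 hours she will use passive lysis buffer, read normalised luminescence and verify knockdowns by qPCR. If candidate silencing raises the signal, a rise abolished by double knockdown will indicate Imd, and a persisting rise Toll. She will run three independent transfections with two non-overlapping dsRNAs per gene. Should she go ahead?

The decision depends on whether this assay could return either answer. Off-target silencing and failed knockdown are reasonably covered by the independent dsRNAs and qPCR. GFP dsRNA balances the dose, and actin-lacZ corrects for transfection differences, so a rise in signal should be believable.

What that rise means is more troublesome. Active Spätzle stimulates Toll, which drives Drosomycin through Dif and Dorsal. Her rule assumes that this happens without Relish, but does it? All three are NF-κB proteins that can form mixed dimers, and Relish can contribute to Drosomycin transcription. If the promoter needs it even when the signal comes from Toll, silencing a Toll inhibitor would give a rise that Relish knockdown abolishes. Every replicate would agree, and she would spend a year on the wrong crosses. Results on this dependence vary between labs, so she must check her own cells.

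She should not go ahead as planned. The pathways are better separated upstream, so she should co-silence the candidate with MyD88 and, separately, with Imd. A rise that needs only MyD88 favours Toll, while one that needs Imd implicates Imd. Beforehand, she should test MyD88, Imd and Relish knockdowns alone to learn which of them Spätzle induction itself requires.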